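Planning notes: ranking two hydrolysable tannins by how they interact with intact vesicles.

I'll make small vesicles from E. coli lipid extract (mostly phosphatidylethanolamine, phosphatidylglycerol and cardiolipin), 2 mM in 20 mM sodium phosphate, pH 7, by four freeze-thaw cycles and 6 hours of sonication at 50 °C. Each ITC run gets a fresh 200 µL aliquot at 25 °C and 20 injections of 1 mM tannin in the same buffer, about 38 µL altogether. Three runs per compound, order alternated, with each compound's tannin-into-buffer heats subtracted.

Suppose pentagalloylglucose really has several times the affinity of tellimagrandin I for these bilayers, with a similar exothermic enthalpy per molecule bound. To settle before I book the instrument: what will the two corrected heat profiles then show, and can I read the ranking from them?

Let's start with amounts. We have 400 nmol of lipid, perhaps 240 nmol of it in the outer leaflets, and we add about 1.9 nmol of tannin per injection, 38 nmol altogether. We therefore go from over a hundred accessible lipids per tannin to about six. A tannin covers several headgroups, so crowding should develop during the run. At an illustrative 20 kJ/mol, complete binding of one injection gives about 40 µJ, which is easily measured.

Could both compounds bind so completely that their early heats match? With roughly 1 mM accessible lipid, we would need both partition constants to be around 10,000 per molar or higher. That seems unlikely for the fairly hydrophilic tellimagrandin I on negatively charged bilayers. For illustration, constants of 3,000 and 600 per molar give about 75% and 38% bound initially, a twofold difference in heat. Even with tighter binding, the curves should separate as the surface fills.

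Could tannin aggregate or break the vesicles? Bridging is plausible late in the run, but the early injections add only about one tannin per hundred or two lipids, far too little to solubilise them, and the anionic lipids oppose aggregation. To reverse our ranking, restructuring would have to give heat comparable to binding at those low loadings. That is unlikely, although late irregularities could complicate a fit.

So we expect two exothermic profiles, with pentagalloylglucose giving larger early heats and a steeper decline as the surface fills, and tellimagrandin I giving a smaller, flatter series. The tails may converge or cross. Given similar enthalpies, we can read pentagalloylglucose as the stronger binder from the early heats and curvature. The heat ratio will generally understate the affinity ratio, and without a clear plateau any fitted constants will be approximate.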